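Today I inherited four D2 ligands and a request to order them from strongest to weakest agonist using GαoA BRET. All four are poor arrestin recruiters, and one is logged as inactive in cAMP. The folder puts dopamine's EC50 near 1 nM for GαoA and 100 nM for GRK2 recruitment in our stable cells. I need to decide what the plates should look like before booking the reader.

With a hundredfold shift for dopamine, I must have receptors to spare. I therefore expect all four to reach 95-100%, including the supposedly inactive one. Sorting those maxima would mean sorting noise.

I will book Gαi1 runs for the ranking, since weaker amplification should separate the plateaus. Any bias claim will need operational-model fits showing that log(τ/KA), the transduction coefficient, differs significantly between pathways after subtracting dopamine's. Reports of this ceiling are mixed, so I will first check whether aripiprazole, a known partial agonist, hits it here.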